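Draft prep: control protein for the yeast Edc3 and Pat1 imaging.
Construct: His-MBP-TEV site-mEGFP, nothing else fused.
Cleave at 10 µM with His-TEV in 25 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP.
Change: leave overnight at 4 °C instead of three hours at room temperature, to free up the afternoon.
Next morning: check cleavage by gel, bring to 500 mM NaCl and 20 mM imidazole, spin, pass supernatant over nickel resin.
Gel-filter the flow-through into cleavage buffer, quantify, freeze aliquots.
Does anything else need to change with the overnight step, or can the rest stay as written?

TEV is slower at 4 °C, but an overnight incubation gives it roughly five times as long, which should largely offset the cooling. The morning gel already shows whether cleavage is sufficient, and any remaining fusion keeps its His tag and should stay on the nickel. Longer exposure gives the protease more opportunity to cut elsewhere, but TEV is highly specific and folded mEGFP is a resistant substrate.

Removing MBP also removes a solubility aid. With Edc3 or Pat1 attached, a cold night at 150 mM NaCl could encourage condensation, and the spin might then discard the product. This construct contains neither protein, however. Monomeric EGFP alone is comfortably soluble at 10 µM, so I see no reason to raise the salt during cleavage, which would only slow the enzyme.

TCEP keeps the protease's catalytic cysteine reduced and should last overnight in HEPES. At 0.5 mM it is compatible with ordinary nickel resin, and mEGFP has no disulfide that it needs to keep. HEPES shifts only modestly in pH on cooling, leaving both proteins in a suitable range. Microbial growth and adsorption to the tube should be negligible over one cold night at this concentration.

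The next morning's 500 mM NaCl and 20 mM imidazole discourage weak binding of mEGFP to the resin while allowing His-MBP and His-TEV to bind. Salt or imidazole carried into an imaging experiment could change how Edc3 and Pat1 condense, but gel filtration into cleavage buffer removes both additions. It also removes imidazole before quantification and separates out aggregates, including any small ones that escape the spin. If a little TEV precipitates overnight, the spin takes care of that as well. Freezing is unaffected by the new timing, since the protein reaches it in the same buffer as before.

Nothing downstream depends on the cleavage having been short or warm. Leave it overnight at 4 °C and keep the rest of the prep as written.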